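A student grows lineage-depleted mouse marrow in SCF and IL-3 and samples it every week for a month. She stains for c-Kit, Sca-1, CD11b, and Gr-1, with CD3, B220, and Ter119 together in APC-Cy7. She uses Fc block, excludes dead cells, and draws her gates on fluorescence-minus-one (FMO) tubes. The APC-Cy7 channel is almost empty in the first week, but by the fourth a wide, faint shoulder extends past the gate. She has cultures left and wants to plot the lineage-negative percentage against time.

**Question 1. Should she count the shoulder as lineage-positive?**

She should not do so on this evidence. Mast cells typically become noticeable in these cultures at around two weeks and dominate by three or four. They bind antibodies nonspecifically, apparently through their granules, and Fc block may not prevent it. An FMO shows autofluorescence and spillover but cannot show binding by antibodies it leaves out. Her curve would therefore fall too far. The error is roughly the mast cell fraction times the share crossing the gate, so a hypothetical culture of 70% mast cells with half crossing would lose 35 percentage points.

**Question 2. How should she stain and gate instead?**

The essential addition is an isotype tube for every condition and age. It contains the complete panel, except that each lineage antibody is replaced by a control with the same isotype, fluorochrome, and concentration. She runs it beside the full stain and FMO, and adds FcεRIα to the panel in its own channel.

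All three tubes receive heparin with the Fc block before staining, and a second isotype tube receives no heparin. She titrates beforehand to find the lowest dose that brings isotype staining near the FMO without dimming fresh marrow positives.

She then draws the boundary above the dim population in the heparin-treated isotype tube, for example at the 99.5th percentile. If she has no heparin, she still gates on isotypes.

**Question 3. How should she verify and report the result?**

She estimates the artifact as the percentage of isotype-stained cells above the FMO boundary minus the FMO's own percentage. Those events should be mainly FcεRIα-positive and decline with heparin. Otherwise, she should examine dead cells, antibody excess, and compensation.

The evidence is qualitative and the settings are unvalidated, so she confirms that true positives in fresh marrow clear her boundary. She also checks other dim channels with their own isotypes. She plots lineage-negative FcεRIα-positive and FcεRIα-negative cells separately, since mast cells can resemble progenitors. At early ages where the two controls agree, the FMO suffices.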